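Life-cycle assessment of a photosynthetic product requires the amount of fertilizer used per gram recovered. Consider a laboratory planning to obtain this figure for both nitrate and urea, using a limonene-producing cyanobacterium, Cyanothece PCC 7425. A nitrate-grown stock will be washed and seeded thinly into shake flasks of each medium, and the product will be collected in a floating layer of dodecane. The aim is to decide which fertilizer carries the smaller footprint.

The customary design gives every flask its solvent at inoculation, but identical handling has unequal effects here. The layer leaves growth on nitrate nearly unchanged while depressing both growth and limonene recovery in dilute urea cultures. Since recovered product is the denominator of the footprint, a partly avoidable loss becomes an apparent environmental cost of urea.

Urea cultures should instead grow for 72 hours before receiving 20% (v/v) dodecane. This interval reduces the injury, possibly through the greater cell density reached before contact. Nitrate cultures can be covered from the outset. Supply urea in 1 mM portions, for example on days 0, 4 and 8, because single additions above 2 mM curtail healthy growth and reduce biomass. Match each portion with 2 mM nitrate in the other flasks.

Divide the fertilizer supplied by the total limonene recovered. Even with the delay, urea yields at best around half as much, and so needs about twice the nitrogen per gram or more. Base the assessment on the delayed urea cultures, and state both overlay times.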